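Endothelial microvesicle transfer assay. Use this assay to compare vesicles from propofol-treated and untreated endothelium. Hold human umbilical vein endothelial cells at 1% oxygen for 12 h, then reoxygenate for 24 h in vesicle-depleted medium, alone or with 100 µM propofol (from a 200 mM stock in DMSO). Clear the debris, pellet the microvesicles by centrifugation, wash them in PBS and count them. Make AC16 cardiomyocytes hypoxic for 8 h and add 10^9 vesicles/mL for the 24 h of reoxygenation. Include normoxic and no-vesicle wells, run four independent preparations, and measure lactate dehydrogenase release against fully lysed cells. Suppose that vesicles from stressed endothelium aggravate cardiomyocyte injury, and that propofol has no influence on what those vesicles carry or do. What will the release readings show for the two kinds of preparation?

I start with what the readout responds to: lactate dehydrogenase activity in the medium, mostly from cardiomyocytes whose membranes have failed. Both preparations are added at the same particle count, so any effect of propofol on how many vesicles are shed is removed. If the vesicles are equally harmful, a difference would need something else to travel with them.

My first candidate is propofol itself, which is lipophilic and could ride along in vesicle membranes. Roughly, 10^9 vesicles of 200 nm diameter contain half a nanolitre of membrane. Even if propofol concentrated there several thousandfold from 100 µM, that would supply only about 0.2 µM in the recipient well, before any loss in the wash. Direct protection generally takes several to tens of micromolar, so carryover is unlikely to matter.

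I also notice that only the treated endothelium receives DMSO, which could alter its vesicles and earn propofol false credit. But the 2,000-fold dilution leaves 0.05%, about 7 mM. Although DMSO scavenges radicals, appreciable cell protection usually needs considerably more, and here it would have to change the potency of each washed vesicle. A matched vehicle is sensible, but I would not predict a difference from its absence.

Could enzyme inside the vesicles supply the signal? Their combined volume is roughly 4 nL per millilitre, against several hundred nanolitres of cardiomyocytes. That suggests around 1% of the fully lysed signal, similar for both preparations, which would neither mimic nor hide substantial injury.

I therefore expect release to be lowest in normoxic wells, higher after hypoxia and reoxygenation without vesicles, and higher again with either vesicle preparation. The propofol and untreated preparations should give about the same percentage release, with no apparent protection from propofol.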